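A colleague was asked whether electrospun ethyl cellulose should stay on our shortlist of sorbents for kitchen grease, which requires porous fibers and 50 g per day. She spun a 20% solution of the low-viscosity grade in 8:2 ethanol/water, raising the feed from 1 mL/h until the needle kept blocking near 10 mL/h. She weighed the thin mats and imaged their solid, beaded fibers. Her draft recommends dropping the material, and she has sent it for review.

The recommendation is premature, because the screen ended where this solution behaves worst. Raising the feed until spinning fails assumes that it never recovers. This formulation can become steady again at 100–150 mL/h, with the cone drawn inside an ordinary needle. The fibers then tend to be porous, free of beads, and more even than those made at 1 mL/h.

She should repeat the screen in a fume hood, spinning downward onto a grounded collector, and add 30, 60, 100, and 150 mL/h after checking that the pump can manage the pressure. Stuttering at the first two settings should not end the work. Each ten-minute collection should be vacuum-dried, weighed, and examined by electron microscopy, including fibers cut under liquid nitrogen to reveal pores.

The shortlist decision should use the fastest reproducibly steady setting that gives separate, bead-free fibers. If her rig reaches roughly 25 g/h, the daily target takes about two hours. That figure has a narrow basis and needs confirming locally. She should also expect weak mats that may need a backing.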